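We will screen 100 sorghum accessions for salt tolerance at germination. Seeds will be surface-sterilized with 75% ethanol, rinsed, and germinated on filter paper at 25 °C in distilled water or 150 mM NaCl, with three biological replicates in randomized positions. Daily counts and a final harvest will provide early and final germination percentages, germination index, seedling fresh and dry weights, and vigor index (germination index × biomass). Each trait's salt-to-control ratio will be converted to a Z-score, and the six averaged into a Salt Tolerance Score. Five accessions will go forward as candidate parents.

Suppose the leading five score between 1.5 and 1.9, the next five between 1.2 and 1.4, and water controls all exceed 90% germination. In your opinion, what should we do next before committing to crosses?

Let's start with what goes into the score. Early germination, final germination and germination index come from the same counts, fresh and dry weight overlap, and vigor index multiplies the two groups together. We therefore have roughly two underlying traits, germination and seedling growth, each represented several times.

Could a different mix give us different winners? It would matter if our leaders were exceptional in one group and poor in the other. But averaging 1.5 to 1.9 across six Z-scores is hard to do that way: an accession that was merely average on three would need 3 to 3.8 on the rest. More likely, our leaders do well on most measures. Reweighting could swap fifth and sixth place, where the gap may be only 0.1, but is unlikely to overturn the leading group. We can confirm that in minutes by dropping each trait in turn.

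Next we look at the denominators, since weak controls can inflate ratios. Germination above 90% in water makes poor seed viability an unlikely explanation, and a glance at absolute weights under salt will show whether any leader is simply a slow grower.

Then we ask how far the result carries. Germination in 150 mM NaCl depends heavily on water uptake and seed reserves, whereas later tolerance also depends on keeping sodium out of leaves. Our screen suits the germination question, but we shouldn't infer yield from it.

So we treat the ranking as a sound shortlist and retest the top ten, with tolerant and sensitive checks, using fresh seed multiplied in one environment. We include emergence from saline soil, continuing to maturity if saline-field yield is the breeding goal. We should expect most of the leaders to stay near the top, with some reshuffling, and cross the five that hold up best.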